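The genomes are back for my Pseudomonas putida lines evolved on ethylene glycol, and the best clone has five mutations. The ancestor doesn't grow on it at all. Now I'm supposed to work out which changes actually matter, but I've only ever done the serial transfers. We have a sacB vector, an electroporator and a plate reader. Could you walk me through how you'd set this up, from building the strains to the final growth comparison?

I'd revert each mutation in the evolved clone to test necessity, and put each into the ancestor to test sufficiency. That makes ten strains, followed by a few combinations.

Prioritise genes hit in several independent lines. If yours is KT2440, look especially for gclR, since losing this repressor allows glyoxylate assimilation and growth on ethylene glycol.

Allow three or four weeks for construction:

- Amplify each site with 500 to 800 bp on either side from both ancestor and evolved clone. Clone into your sacB vector, which must not replicate in Pseudomonas, and sequence the inserts.
- Wash a few millilitres of overnight culture three times in 300 mM sucrose and resuspend in 100 µl. Electroporate about 500 ng of plasmid at 2.5 kV in a 2 mm cuvette.
- Recover for two hours in LB at 30°C, then select integrants (50 µg/ml kanamycin, if that's your marker). If none appear, try conjugation, provided the vector has oriT.
- Grow integrants overnight without antibiotic and plate on salt-free LB with 10% sucrose. Counterselection can be leaky, so patch for antibiotic sensitivity and go up to 25% if needed.
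- Sequence the site in 8 to 12 sensitive colonies, since roughly half at best will carry the edit. Freeze two independent isolates to guard against stray mutations.

For the comparison, preculture three colonies per strain separately in glucose minimal medium. Keep ethylene glycol out of stocks and precultures, since even alongside glucose it may enrich new mutants that regain growth on it, making a necessary mutation look dispensable. Wash twice and inoculate at OD600 0.05 into 150 µl of your evolution medium. Read at 30°C with shaking every 15 minutes for 48 to 72 hours, filling the edge wells with water. Include ancestor, evolved clone and blanks on every plate, plus no-carbon and glucose controls to reveal carryover and general growth effects. Compare rate, lag and final OD across three separate days.

Plot each culture before averaging. If a reverted strain grows erratically, sequence the whole reverted gene from the growing wells, since many different changes can disable a repressor like GclR. If it's unchanged, retest isolates and sequence their genomes.

Finally, combine the mutations that matter in the ancestor, starting with whichever permits growth, because the others may only help alongside it. You're done when the smallest set matches the evolved clone, confirmed in flasks.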